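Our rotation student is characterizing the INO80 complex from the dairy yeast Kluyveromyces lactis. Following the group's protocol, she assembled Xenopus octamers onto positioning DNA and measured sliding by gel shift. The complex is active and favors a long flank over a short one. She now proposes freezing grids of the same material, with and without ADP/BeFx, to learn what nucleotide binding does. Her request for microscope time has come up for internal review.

The request should wait for one comparison, because she has paired a yeast enzyme with vertebrate histones. Saccharomyces INO80 loses a factor of about 45 in speed on Xenopus nucleosomes and looks much the same on them with or without the analog. It still favors long flanks, so her control cannot validate the substrate. This knowledge rests on one remodeler and an artificial sequence, and she should test her own complex as follows.

1. Above all, make nucleosomes from K. lactis histones. Using native H2A, H2B and H3 with Xenopus H4 works for the Saccharomyces enzyme. She should adopt that shortcut only after checking it against a small batch with all four native histones.

2. Put matched and frog octamers on identical DNA. Start with 10 nM nucleosomes and 40 nM enzyme, and confirm that more enzyme does not raise the rate.

3. Make sure that several time points fall on the rise. A matched reaction may end within seconds at 30°C, so try 10°C or reduce ATP from 1 mM to about 80 µM, treating every substrate alike.

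4. Fit the shifted fraction to y = p + (y0 − p)exp(−kt). Here y0 is the fraction at time zero, p is the plateau and k is the rate constant.

5. If the rates differ, exchange H2A–H2B and H3 separately, and see whether their fold effects multiply to the whole difference. Replacing just one may leave much of the deficit.

6. Freeze the matched sample with and without nucleotide. Pool the datasets for classification, trace particles back to their conditions, and compare nucleotide occupancy, lobe closure, DNA unwrapping and Arp8 module density. Retain good particles lacking that density, since they may be activated, though weak density only suggests mobility.

As proposed, the session could yield two indistinguishable maps that support no general conclusion about ATP binding.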